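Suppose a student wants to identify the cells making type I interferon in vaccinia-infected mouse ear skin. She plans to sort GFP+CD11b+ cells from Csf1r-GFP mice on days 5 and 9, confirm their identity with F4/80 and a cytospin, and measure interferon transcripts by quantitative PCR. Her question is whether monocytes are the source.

**1. Would a strong signal in her sorted cells point to monocytes?**

It would not be enough. With at least one strain of this virus, that gate holds both Ly6C+Ly6G- monocytes and Ly6C+Ly6G+ cells, which differ in type I interferon production. The latter accumulate later and are the largest GFP+ population after day 7. Pooled RNA cannot show which subset supplied the transcripts.

**2. Would her identity checks reveal the mixture?**

She cannot rely on them. On day 5 the Ly6G+ cells also stain for F4/80 and CD68, and preparations enriched for them are mostly mononuclear in appearance.

**3. How should she sort?**

She should select live CD11b+ singlets negative for CD19, CD90 and NK1.1, then separate them with Ly6C and the Ly6G antibody 1A8. GFP should not be required, since reporter-negative CD11b+ cells also gather from day 7. On both days she should collect Ly6C+Ly6G- and Ly6C+Ly6G+ cells into different tubes and report interferon under those two names.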